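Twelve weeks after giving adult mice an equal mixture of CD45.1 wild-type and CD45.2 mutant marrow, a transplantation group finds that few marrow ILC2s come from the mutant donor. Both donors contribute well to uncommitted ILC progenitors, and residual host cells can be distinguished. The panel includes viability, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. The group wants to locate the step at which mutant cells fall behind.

**Question 1. Donor shares are usually measured within α4β7⁺ progenitors. What is the flaw here?**

Cells slip out of that gate as they switch on IL17RB. Mutant cells stalled just before ST2 expression would be largely invisible, and a late block could be mistaken for failed commitment.

**Question 2. How should the stages be separated?**

Omit the α4β7 gate and select live, single Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ cells. Do not look for commitment among IL18Rα-low cells, because the receptor stays on until after ST2 arrives. Guided by fluorescence-minus-one controls, distinguish uncommitted (PD-1⁺ IL17RB⁻), early committed (PD-1⁺ IL17RB⁺) and late committed (PD-1⁻ IL17RB⁺) cells. Exclude host cells and calculate mutant ÷ (mutant + wild type) for each stage and for ST2⁺ ILC2s.

**Question 3. What can the group conclude?**

The first drop in mutant share suggests which transition is affected. However, the stage order is provisional, and transplantation or mutation could shift the markers. The group should compare α4β7 profiles with untransplanted marrow and culture each donor's late precursors to test ILC2 output.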